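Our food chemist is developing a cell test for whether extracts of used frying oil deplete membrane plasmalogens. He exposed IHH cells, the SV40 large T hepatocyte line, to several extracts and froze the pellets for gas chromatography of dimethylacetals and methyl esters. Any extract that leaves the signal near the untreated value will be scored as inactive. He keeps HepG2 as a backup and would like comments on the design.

This design could clear a damaging extract, because there is little plasmalogen to lose. IHH cells lack PEX7, which brings alkyl-DHAP synthase and other PTS2 enzymes into peroxisomes. Normal catalase staining and β-oxidation conceal the fault. Rebuild the test with control skin fibroblasts. HepG2 can also be very low in plasmalogens, so first compare its ratio of C16:0 dimethylacetal to C16:0 methyl ester with fibroblasts in the same run. Although documented in just one IHH stock, the defect should be assumed until testing, starting with thiolase staining for puncta, shows otherwise.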